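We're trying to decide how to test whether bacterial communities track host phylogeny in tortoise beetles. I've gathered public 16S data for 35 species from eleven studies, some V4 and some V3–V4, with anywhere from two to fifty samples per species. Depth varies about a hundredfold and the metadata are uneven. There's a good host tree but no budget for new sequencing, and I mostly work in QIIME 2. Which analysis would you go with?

I'd test for phylosymbiosis by relating community distance to host phylogenetic distance while accounting for study. Your main risk is that each lab sampled related beetles, making methods look like phylogeny, so tabulate species against study first.

In QIIME 2, trim everything to the same V4 region with cutadapt, run DADA2 separately per run with matching final boundaries, and merge. Remove chloroplasts and mitochondria, then rarefy to around 2,000 to 5,000 reads, depending on how many species survive. Average to one profile per species per study and calculate Bray-Curtis and weighted UniFrac, since presence/absence measures are more sensitive to contamination.

Export to R and run Mantel tests against patristic distance within each study that has about six or more species. Then run a pooled test in vegan, with 9,999 permutations restricted within study. Check robustness by dropping each study in turn and repeatedly subsampling two individuals per species.

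Run everything with and without Stammera, and without Wolbachia if it is common. Stammera codiverges with tortoise beetles and could create the whole signal, particularly with UniFrac. Recheck depth after removing it.

If studies barely overlap in host clades and each holds few species, no correction can separate the effects. In that case, keep the community comparison descriptive and test Stammera cophylogeny with PACo, accepting V4's limited resolution.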